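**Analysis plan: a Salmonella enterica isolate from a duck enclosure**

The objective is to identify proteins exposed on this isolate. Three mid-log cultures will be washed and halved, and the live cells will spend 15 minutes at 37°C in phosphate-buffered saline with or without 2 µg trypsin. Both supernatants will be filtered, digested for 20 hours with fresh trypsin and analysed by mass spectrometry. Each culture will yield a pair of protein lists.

Before subtracting controls, we will compare known secreted proteins within each pair. In live Salmonella enterica, depending on strain, FlgM and Sip proteins appear after brief trypsin treatment yet go undetected in digested controls. The cause is unknown, so surviving subtraction does not establish surface location.

Secreted proteins recovered similarly from both halves will undergo ordinary subtraction. If neither half contains any, we will confirm that the isolate secretes them before interpreting the comparison. Those found only with trypsin will be reported as showing protease-dependent recovery, and surface candidates will be confirmed by antibody staining of intact cells.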